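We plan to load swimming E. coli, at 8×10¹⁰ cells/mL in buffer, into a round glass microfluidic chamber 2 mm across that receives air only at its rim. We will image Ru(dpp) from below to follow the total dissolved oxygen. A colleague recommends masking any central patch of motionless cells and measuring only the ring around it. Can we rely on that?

Outline the motionless patch in a bright-field image for every dye frame, and exclude it before converting anything.

**1. What happens without the mask?**

Oxygen penetrates only about 300 µm at this density, well short of the 1 mm radius. Cells farther in stop swimming and become concentrated, and the signal there dims, probably through scattering by settled cells. Since dim pixels convert to high oxygen, the anoxic centre inflates the total.

**2. How dependable is masking?**

It removes the false contribution, provided the outline follows the patch as it persists, shrinks or vanishes. The centre's anoxia is then an inference, and should be reported that way. A correction for cell density might serve equally well.

**3. What should we do in this chamber?**

To trust central readings, corrected or otherwise, you would need zero oxygen from two sealed, deoxygenated dye samples in this device, one cell-free and one with settled cells as crowded as the patch. Until then, keep the mask and total the motile ring, checking that oxygen approaches zero at its inner edge.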